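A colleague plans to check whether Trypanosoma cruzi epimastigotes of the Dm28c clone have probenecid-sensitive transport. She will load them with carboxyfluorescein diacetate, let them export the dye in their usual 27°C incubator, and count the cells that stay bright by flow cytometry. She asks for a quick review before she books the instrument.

A weak response at 27°C would not show that transport is absent. In Y strain epimastigotes, probenecid moves few cells into the dye-retaining gate at that temperature, but several times as many at 37°C. That gain is unproven for Dm28c, so use 37°C as the starting point and check it against 27°C. Load with 5 µM dye in glucose-containing RPMI for 30 minutes, then allow 30 minutes in dye-free RPMI, with 7.5 mM probenecid throughout. Run both steps at 37°C alongside a 27°C arm, gating each against its own inhibitor-free control.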